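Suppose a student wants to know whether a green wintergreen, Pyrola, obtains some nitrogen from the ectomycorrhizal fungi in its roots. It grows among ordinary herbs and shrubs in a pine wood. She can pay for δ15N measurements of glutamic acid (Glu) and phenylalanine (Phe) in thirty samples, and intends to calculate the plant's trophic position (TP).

1. Where do her numbers come from, and what could TP miss?

Tissue protein is hydrolysed, and the amino acids are separated for isotope analysis. TP then depends on Glu minus Phe. In Japanese plants that live wholly on fungi, both are about 10‰ higher than in local autotrophs, so the subtraction returns a producer's score. Evidence in green plants is preliminary, but she should check for the same cancellation.

2. How should she spend her samples?

She should spread them over replicate 2 × 2 m plots, each supplying fungus-free wintergreen leaves and leaves of several autotrophs. For Glu, and again for Phe, she calculates ε = wintergreen δ15N − mean autotroph δ15N in that plot.

3. What may she conclude?

If both values clearly exceed the reference scatter, the pattern fits fungal nitrogen, without establishing its chemical form, carbon transfer or degree of dependence. One elevated value, or just a few per mil, calls for replication with matched tissues. If neither stands out, a diluted contribution remains possible, but she should report no support.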